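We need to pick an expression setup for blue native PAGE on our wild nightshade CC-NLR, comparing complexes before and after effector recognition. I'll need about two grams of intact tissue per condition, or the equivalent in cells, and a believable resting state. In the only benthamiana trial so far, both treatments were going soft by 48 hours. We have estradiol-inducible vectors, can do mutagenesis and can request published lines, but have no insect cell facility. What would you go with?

I'd stay with benthamiana, block cell death genetically and induce the effector with estradiol. Request the nrc2/3/4 knockout, since many solanaceous CC-NLRs need those helpers. If death disappears there, add back NRCs singly and choose one that kills only with both receptor and effector. A foreign sensor can activate benthamiana's NRCs without effector, which would spoil your resting state, so include your nightshade's own, starting with NRC2. These can misfire too and need the same test. Then supply the chosen helper with its N-terminal MADA motif disabled, as in the NRC2 EEE variant, which oligomerises without killing. Tag both proteins, because the size shift may appear only in the helper.

If your NLR has its own MADA motif or still kills the knockout, mutate conserved hydrophobic residues in its first helix instead. Make those constructs while waiting for seed.

Healthy tissue doesn't prove a resting state, and your control's softening suggests autoactivity, provided empty vector leaves stay firm. Titrate the receptor from OD600 0.05 to 0.2 without p19, looking for a low-mass species that shifts only with effector. Include P-loop and MHD mutants as inactive and active references. If it assembles regardless, revisit any helper pairing, since lower expression may not cure a mismatch, then make the receptor inducible too, or try tobacco.

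Induce with 10 to 20 µM estradiol about two days after infiltration, and pilot harvests at 0, 4, 8 and 24 hours, including a no-effector control to reveal leakiness. Four to six fully infiltrated leaves should give two grams. Run extracts fresh and cold, keeping an aliquot for SDS-PAGE to compare abundance.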